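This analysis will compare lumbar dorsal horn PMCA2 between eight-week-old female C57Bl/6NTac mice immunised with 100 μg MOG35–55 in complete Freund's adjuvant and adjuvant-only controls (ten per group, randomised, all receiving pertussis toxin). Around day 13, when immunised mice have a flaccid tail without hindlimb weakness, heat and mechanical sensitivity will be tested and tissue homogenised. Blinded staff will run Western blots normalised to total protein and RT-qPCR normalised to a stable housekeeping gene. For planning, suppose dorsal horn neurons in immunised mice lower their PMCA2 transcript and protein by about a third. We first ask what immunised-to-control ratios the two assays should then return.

A homogenate reports a neuronal change faithfully only if neurons supply most of the target and the normalising material stays comparable. PMCA2 in the spinal cord is predominantly neuronal, so the first condition is reasonably met. If neurons supply roughly 90% of the signal, a one-third fall gives a ratio of 0.70 instead of 0.67. Other cells would have to supply half the signal to shrink the apparent fall to one sixth, which is unlikely.

Inflammation could push the ratio the other way, because infiltrating cells add protein and RNA while contributing little PMCA2. At the flaccid-tail stage, however, infiltrates are concentrated in the meninges and white matter, and leukocytes are small. As a rough estimate, a milligram of tissue contains 100 μg of protein, while even 10,000 to 50,000 added leukocytes contribute only about 0.5 to 3 μg. Their RNA might add a few per cent to around 10%. Dilution of 5 to 10% would move 0.67 to about 0.61 to 0.63, whereas reaching 0.5 would require a third more material. Oedema adds mostly water, which normalisation removes, and the housekeeping gene is stated to be stable.

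Slow protein turnover could ordinarily make the blot lag behind the transcript, but the planning assumption already specifies that both have fallen by a third. Neither assay need saturate either, provided that the blot is loaded within its linear range.

Both assays should therefore return immunised-to-control ratios of about 0.67, with roughly 0.6 to 0.75 being reasonable after these small, opposing biases. On the Western blot this means about one third less normalised band intensity. In RT-qPCR it corresponds to a normalised threshold cycle about 0.6 cycles later in immunised mice, assuming near-perfect amplification efficiency.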